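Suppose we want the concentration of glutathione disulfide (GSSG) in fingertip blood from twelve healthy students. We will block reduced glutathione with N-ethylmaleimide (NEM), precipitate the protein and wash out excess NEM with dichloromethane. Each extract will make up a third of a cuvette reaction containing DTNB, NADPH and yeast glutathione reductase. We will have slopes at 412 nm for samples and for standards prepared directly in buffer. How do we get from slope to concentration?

Dividing by the buffer calibration slope could report half the true GSSG. Blank-subtracted rate equals kfC, where k is that slope, C is concentration and f is the activity surviving extraction. Division therefore returns fC.

For neutralized standards, f is about one-half after dichloromethane, lower after chloroform or ethyl acetate, and nearly one after octanol. Dissolved solvent is the likely, unproven cause. Identically processed standards should cancel f, but cannot restore signal.

So deproteinize with trichloroacetic acid, extract three times with five volumes of octanol, neutralize, and divide by the slope of identically processed standards.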